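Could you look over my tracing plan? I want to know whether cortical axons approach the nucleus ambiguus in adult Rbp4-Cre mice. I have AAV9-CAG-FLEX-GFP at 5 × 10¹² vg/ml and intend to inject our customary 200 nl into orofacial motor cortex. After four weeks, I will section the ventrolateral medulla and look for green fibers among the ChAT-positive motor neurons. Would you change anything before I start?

Go ahead with your customary dose. Sudden toxicity after two to three weeks has been reported when AAV is injected into the ventrolateral medulla itself, which is why reporter stocks are diluted to about 1–2 × 10¹² vg/ml for that target. Your pipette goes into cortex, and the medulla is only where you will image axons, so that precaution does not carry over. Provide normal postoperative care, perfuse at four weeks, confirm the cortical injection site, and stain the brainstem for GFP and ChAT. Include a Cre-negative control as usual.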